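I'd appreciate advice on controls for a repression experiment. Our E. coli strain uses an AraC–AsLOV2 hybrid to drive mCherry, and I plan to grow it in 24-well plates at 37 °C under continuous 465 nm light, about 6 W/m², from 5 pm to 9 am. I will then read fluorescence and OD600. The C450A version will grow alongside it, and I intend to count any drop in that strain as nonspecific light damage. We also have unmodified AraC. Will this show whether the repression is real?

Expect your C450A strain to switch off as well. This hybrid is active in darkness, but 16 hours of blue light at your intensity turns it off despite the missing cysteine. By counting that drop as damage, you could subtract away the very repression you are trying to demonstrate. Set up the controls as follows.

1. Grow starters of the original hybrid, the C450A hybrid and unmodified AraC in the dark, using several independent colonies of each.
2. Dilute each starter into two matching plates with the same medium, inducer and starting density. Include medium blanks.
3. Wrap one plate in foil and place both in the illuminated incubator. Use the same seals so that aeration is comparable, and confirm that both hold 37 °C.
4. Run the real exposure, from 5 pm to 9 am at 6 W/m². Passing a shorter or dimmer trial would not qualify the mutant for your overnight run.
5. Unwrap the dark plate just before reading, and measure both with identical settings.
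6. Subtract the blanks and divide fluorescence by OD600. For each strain, divide the illuminated value by its own wrapped value.
7. Examine the two control ratios. If unmodified AraC stays near one while C450A falls, the mutant is not a light-insensitive control for this experiment. If unmodified AraC also falls, there is a general effect on the cells or reporter, and you should judge the hybrids against that.

Substitutions that stabilize the A′α and Jα helices weaken the shutoff, but a stabilized mutant would still have to stay unchanged through this same test before you could rely on it.

For this experiment, drop the C450A subtraction. Measure repression against the original hybrid's own wrapped culture, and use unmodified AraC to assess nonspecific effects of the light.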